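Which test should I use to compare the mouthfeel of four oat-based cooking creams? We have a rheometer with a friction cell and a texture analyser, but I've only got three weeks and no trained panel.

I would use the rheometer for flow curves as your main test, then add a short friction comparison. Viscosity is the most dependable guide to perceived thickness in pourable products, and you can have results in a couple of days.

Use concentric cylinders, or a 50 mm plate with a 1 mm gap, at 37 °C. Invert each carton ten times, rest the loaded sample under a cover for five minutes, and sweep from 1 to 300 s⁻¹. Test three cartons per product and compare viscosity at 50 s⁻¹, along with how strongly each thins with shear.

Friction is most useful when creams have similar viscosities but differ in slipperiness or coating. Try glass on PDMS at 1 N and 37 °C, from 0.1 to 300 mm/s, with a fresh sample and fresh elastomer for each of three to five runs. If repeats still vary as much as the products after three days, drop it. The texture analyser is the better choice only if the creams are spoonable or become lumpy sauces, in which case use back extrusion.

You can also get useful sensory evidence without training anyone. Ask 20 to 30 colleagues to rank the four for thickness, creaminess and chalkiness, using coded cups, a balanced serving order and one serving temperature. Check allergens first, and analyse the ranks with a Friedman test. This matters for oat products because both instruments can miss chalkiness. If you only need to know which feels creamiest, make this ranking your main test.

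Spend the first week on flow curves and friction trials, the second on replicates and tasting, and keep the third for repeats and analysis.

Since these are cooking creams, test them after a standard five minute simmer as well, replacing evaporated water by weight. Heating can thicken or split them, so the order straight from the carton may differ from the order in a sauce.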